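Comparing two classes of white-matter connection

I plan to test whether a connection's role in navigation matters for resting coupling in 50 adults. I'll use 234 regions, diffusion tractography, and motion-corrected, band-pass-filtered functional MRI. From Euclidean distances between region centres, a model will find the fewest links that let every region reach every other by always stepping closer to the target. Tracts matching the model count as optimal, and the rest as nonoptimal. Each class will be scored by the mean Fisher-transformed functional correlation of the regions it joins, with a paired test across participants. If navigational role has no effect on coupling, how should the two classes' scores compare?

A model that guarantees a step closer to every target with the fewest links has to connect each region to its nearest neighbours, and it needs relatively few long links. Tracts that match it will therefore be mostly short, while the nonoptimal class will collect most of the longer ones. Resting correlation also falls with distance, because neighbouring regions tend to share functions and inputs, and because spatial blurring and residual motion add shared local signal.

Could that alone separate the classes? It would need them to differ in length over a range where coupling changes appreciably, and that is what this design produces. The decline is steepest over the first few centimetres, where the model's links are concentrated. Motion correction and filtering will not remove it, and pairing will not cancel it, because it points the same way in every participant.

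So the optimal class should score higher even if navigational role has no effect, and with 50 adults the difference will probably be highly significant. That result would not show that navigation matters.

To test your question, compare optimal and nonoptimal tracts matched closely for Euclidean distance within each participant, using only the range where both occur. Alternatively, compare the observed gap with gaps from labels shuffled within narrow distance bins. Only an advantage beyond what distance predicts would support a role for navigation.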